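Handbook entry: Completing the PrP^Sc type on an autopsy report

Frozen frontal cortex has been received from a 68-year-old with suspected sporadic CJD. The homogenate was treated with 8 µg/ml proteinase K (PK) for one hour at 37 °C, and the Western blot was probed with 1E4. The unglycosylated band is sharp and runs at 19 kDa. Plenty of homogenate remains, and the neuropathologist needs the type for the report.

1. Redigest equal aliquots at 0, 5, 10, 25, 50 and 100 µg/ml PK for one hour at 37 °C. This matters most because, with 1E4 at 5–10 µg/ml, both type 1 and PK-sensitive abnormal PrP can mimic the 19 kDa band of type 2. Underdigestion can make the fragment look smaller.
2. Treat type 1, type 2 and non-CJD controls identically, and probe parallel blots with 1E4 and 3F4. The evidence for the shift is thin and thresholds may vary, so controls are your check.
3. Read only doses where those controls show 21 kDa, 19 kDa and nothing, respectively, normally 50 µg/ml or more. Only bands persisting above 25 µg/ml establish a type.
4. Call type 1 if 19 kDa gives way to 21 kDa, and type 2 if it persists and appears with 3F4. Suspect a mixture only if both persist.
5. If the signal fades around 25 µg/ml and 3F4 is blank, assign neither type. Investigate PK-sensitive PrP^Sc, for example by immunohistochemistry against non-CJD tissue.
6. Meanwhile, report band size, antibody and digestion conditions with "type undetermined." Even provisional type 2 is unsupported.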